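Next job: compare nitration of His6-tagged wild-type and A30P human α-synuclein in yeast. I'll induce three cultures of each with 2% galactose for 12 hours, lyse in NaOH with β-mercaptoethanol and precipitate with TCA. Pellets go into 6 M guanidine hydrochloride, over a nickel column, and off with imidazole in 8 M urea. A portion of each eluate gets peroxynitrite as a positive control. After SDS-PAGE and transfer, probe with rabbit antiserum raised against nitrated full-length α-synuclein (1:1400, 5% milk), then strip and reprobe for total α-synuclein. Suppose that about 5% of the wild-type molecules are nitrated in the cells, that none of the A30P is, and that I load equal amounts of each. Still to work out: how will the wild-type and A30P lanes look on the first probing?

An antiserum contains antibodies against many parts of its immunogen. Nitrated α-synuclein has only four tyrosines among 140 residues, so most of what the rabbit saw was ordinary α-synuclein sequence. Unless the serum has been depleted against unmodified protein, it should bind the protein whether or not it is nitrated. Nothing here includes that step, and neither milk nor dilution will remove this specific binding.

Could the nitration signal still stand out? Every molecule in both lanes carries the ordinary epitopes, with A30P changing just one residue, while only one wild-type molecule in twenty carries a nitrated one. Even if a nitrated molecule bound three times as much antibody, the wild-type lane would be only about 10% darker. Doubling the signal would take roughly a twentyfold preference, which I can't assume of this serum.

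So I expect bands of similar intensity in both lanes, at roughly 15–18 kDa, looking much like the total α-synuclein reprobe. A30P will appear positive despite having no nitration. The peroxynitrite samples may be darker and show cross-linked dimers, but that won't establish specificity.

To see the real difference, I'll use an anti-3-nitrotyrosine or nitration-specific monoclonal antibody, or deplete the serum on immobilized unmodified α-synuclein. I'll also run unmodified recombinant protein and a dithionite-treated sample, in which nitrotyrosine is reduced to aminotyrosine. Both should be blank before I call any band nitrated.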